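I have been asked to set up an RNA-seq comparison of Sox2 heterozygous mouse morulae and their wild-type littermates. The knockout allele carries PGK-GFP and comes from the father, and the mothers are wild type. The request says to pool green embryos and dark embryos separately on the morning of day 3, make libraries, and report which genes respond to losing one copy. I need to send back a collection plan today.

The gene list depends on dark meaning wild type, so I need to know whether this cassette is visible in morulae. The PGK label doesn't settle that. Its onset can follow the host gene's strong zygotic transcription. At Pou5f1 I would expect signal from around eight cells, but at Sox2 I should expect it only in blastocysts, whatever maternal Sox2 is present earlier.

The visible fraction is transmission times detectability, or 0.5 × d. With d near zero, I would get hardly any green embryos, and about half my "wild-type" pool would be heterozygous. That would dilute any real expression difference.

I'll offer two plans. If morulae are essential, we collect them singly and establish genotype molecularly. Otherwise, we sort at about day 4.5 and accept that we are studying blastocysts.

The timing evidence is qualitative and covers just two loci, so I'll first image individual embryos beside noncarriers and genotype them. Before pooling, I want clean separation and about half green. I'll also stain spare embryos from each pool for SOX2.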